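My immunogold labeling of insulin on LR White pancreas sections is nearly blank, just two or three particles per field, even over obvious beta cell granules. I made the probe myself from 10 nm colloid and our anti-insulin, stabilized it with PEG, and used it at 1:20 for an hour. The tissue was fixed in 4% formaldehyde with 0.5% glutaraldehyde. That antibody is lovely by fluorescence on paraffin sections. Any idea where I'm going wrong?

My best bet is the homemade probe. Insulin is abundant in granules and usually survives your fixation and LR White well. The antibody may have adsorbed poorly, and any free antibody left in the preparation competes with the gold. If your PEG was thiol-PEG, a long incubation in excess can also displace adsorbed antibody, though this varies between preparations.

To check, spot insulin and an antibody against your primary's species on nitrocellulose, block, and add the probe. Two blank spots suggest little accessible antibody on the gold or competition from free IgG, while color only on the anti-IgG suggests lost activity. Alongside, label a grid with unconjugated primary followed by commercial 10 nm secondary gold. If that works, the probe is at fault, and I'd simply keep the indirect method.

If you need direct labeling, adsorb purified, carrier-free IgG near pH 9, using slightly more than the minimum that prevents salt aggregation. Block with 1% BSA in place of PEG and wash twice, at roughly 45,000 g for 45 minutes. If your existing probe binds the insulin spot well, it may just be too dilute, so try 1:2 and 1:5 overnight at 4 °C.

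If indirect labeling also fails, suspect a glutaraldehyde-sensitive epitope, which paraffin staining wouldn't reveal. Try citrate at pH 6 and 95 °C for ten minutes on nickel grids, especially if your paraffin protocol uses retrieval. Failing that, change antibody or drop to 0.1% glutaraldehyde.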